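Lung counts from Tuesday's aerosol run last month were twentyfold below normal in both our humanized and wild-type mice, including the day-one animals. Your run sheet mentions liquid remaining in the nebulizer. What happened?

Most likely the nebulizer underdelivered on that run. Low day-one counts put the problem at or before deposition, and the same drop in both strains rules out your humanized line as the cause. The leftover liquid fits, although the note alone doesn't prove it, because some nebulizers normally retain a fair amount. The quickest check is for us to compare that residual volume, the airflow and the cycle time with earlier good runs.

If more remained than usual, the likeliest fault is a partly blocked jet, followed by an air leak or low supply pressure, then a shortened cycle. We would clean or replace the nebulizer, check the seals and tubing, and verify the program. A timed run with sterile water, weighing the nebulizer before and after and comparing it with a known good unit, would show the same day whether output is back to normal.

If the residual was ordinary, the next suspect is a weak or clumped inoculum, or a dilution error. Please send us the plate counts from that day's suspension if you have them. A normal titer points back to the equipment, while a low one calls for checking the dilution and retitering a fresh vial. A plating problem is less likely, but if the inoculum and lungs both read low on one batch of agar, compare it with another batch before blaming the stock.

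I would repeat the study at your usual inoculum concentration, since raising it to compensate could overdose the mice once output is restored. If you normally deposit 50 to 100 CFU, these animals received roughly three to five, so burdens will vary widely and some may be uninfected. Treat the data as exploratory, and don't read a negative lung as protection.

Before you commit more humanized mice, let's confirm delivery with day-one counts in four or five wild-type animals. Those plates take three to four weeks, usually much less than breeding another cohort.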